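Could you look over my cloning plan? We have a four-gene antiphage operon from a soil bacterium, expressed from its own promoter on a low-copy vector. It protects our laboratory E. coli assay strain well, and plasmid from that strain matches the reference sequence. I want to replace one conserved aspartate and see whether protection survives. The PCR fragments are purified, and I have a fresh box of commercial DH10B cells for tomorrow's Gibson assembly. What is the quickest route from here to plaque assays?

The usual route goes through a cloning strain, but an active defence operon may harm that host, leaving you only colonies with broken copies. Your substitution could then be blamed for damage elsewhere.

Transform the Gibson reaction directly into your assay strain, which already maintains the working system, even if it gives fewer colonies. Assemble the wild type alongside, and sequence several whole plasmids of each before plating phage. DH10B may tolerate some systems, but yours is untested there. If both constructs keep returning with assorted inactivating changes, change hosts before picking more colonies.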